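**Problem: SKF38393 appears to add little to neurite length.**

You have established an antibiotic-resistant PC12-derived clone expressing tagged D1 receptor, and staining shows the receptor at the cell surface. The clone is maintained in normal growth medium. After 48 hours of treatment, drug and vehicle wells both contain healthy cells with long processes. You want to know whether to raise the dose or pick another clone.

**Likely cause.** The cells are probably responding to dopamine that they make themselves. This persists in stable lines, so neither recloning nor adding more agonist addresses the source.

**Diagnosis.** Confirm that untreated parental cells have few processes. Then treat your clone separately with 10 µM SCH-23390 and 10 µM reserpine. Each should reduce spontaneous outgrowth. If only SCH-23390 does, consider incomplete depletion or constitutive receptor activity.

**Remedy.**

1. Expand and seed cells in 10 µM haloperidol, preferably beginning with a fresh transduction.
2. Rinse thoroughly one day after seeding, as carryover makes agonists appear less potent.
3. Switch drug and vehicle wells to 10 µM reserpine and leave it there. It depletes dopamine while keeping D1 available, whereas rinsing alone allows sprouting to restart.
4. Treat for 48–72 hours, then subtract the reserpine-plus-vehicle neurite length per cell from the reserpine-plus-drug value.

**Verification.** Under reserpine, 10 µM SKF81297 should bring neurites back within 48 hours. Adjust the conditions in a pilot if necessary, since they have been established in just one line.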